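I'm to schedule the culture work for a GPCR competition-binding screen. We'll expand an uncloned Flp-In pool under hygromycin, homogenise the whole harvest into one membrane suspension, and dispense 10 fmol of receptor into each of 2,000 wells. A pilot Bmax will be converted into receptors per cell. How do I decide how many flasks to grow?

Turning a bulk value into a per-cell one makes me pause, because an average can hide very unequal individuals. Despite their shared site and resistance, Flp-In cells can carry anything from undetectable to very high amounts of some receptors, for unknown reasons. To predict how many cells respond, I'd need broad mixtures as well as a narrow model.

But that error requires an answer that depends on which cells hold the receptor. Ours all go into one homogenate. Half the cells carrying double would fill exactly as many wells as every cell carrying the mean.

The ordinary calculation stands. I need 20,000 fmol, so I'll divide that by Bmax in fmol/mg, divide again by the pilot's milligrams of membrane protein per flask, and round up with our usual dispensing allowance.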